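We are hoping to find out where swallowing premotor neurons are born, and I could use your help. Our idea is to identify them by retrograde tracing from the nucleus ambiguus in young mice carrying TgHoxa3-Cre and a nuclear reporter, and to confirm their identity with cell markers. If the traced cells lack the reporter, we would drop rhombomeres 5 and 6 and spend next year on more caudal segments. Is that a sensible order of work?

Add MafB-Cre before you let a negative result redirect the project. Although both lines are described as r5/r6 drivers, only MafB-Cre recombines the whole of r6 at E11.5. TgHoxa3-Cre leaves an entire Lbx1/Phox2b population next to the nucleus ambiguus unlabeled. Your premotor cells may be a different lineage, but you should anticipate the same kind of omission and check for it.

Start by breeding MafB-Cre, TgHoxa3-Cre and Egr2-Cre separately to the same nuclear reporter. Egr2-Cre marks r3 and r5 and will help you narrow the origin.

Next, take embryos at the stage when your neurons are specified. If they belong to the Lbx1/Phox2b class, use E11.5. Stain for Hoxb4 to locate the r6/r7 boundary, and confirm in your own stock that MafB-Cre labeling fills both segments. Record any label beyond the boundary.

Then perform identical tracing in all three crosses. In each mouse, count traced, marker-positive neurons and calculate the fraction with a labeled nucleus. Keep anatomical clusters separate, since pooling could hide one that is missed completely.

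Label in all three crosses points to r5. Label with both r5/r6 drivers and none with Egr2-Cre points to rostral r6. If only MafB-Cre marks the cells, my first bet would be a caudal r6 origin, with recombination in neighboring r7 and later Cre activity in the neurons as the less likely explanations. Use the boundary sections to address r7, and look for Cre expression in your cells at successive ages, through the age of tracing. Make the assignment only after eliminating both.

You can seek corroboration by using each driver to disrupt a gene these neurons need. Be present at delivery if you do, because such a mutation could also affect breathing.

Move on to more caudal segments only if the traced neurons stay unlabeled with MafB-Cre and your embryos confirm complete r5/r6 coverage.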